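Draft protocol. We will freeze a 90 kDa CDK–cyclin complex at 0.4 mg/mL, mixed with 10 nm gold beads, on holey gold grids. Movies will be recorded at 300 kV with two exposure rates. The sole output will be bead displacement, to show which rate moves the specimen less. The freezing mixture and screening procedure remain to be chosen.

Comments. The protein's weak contrast is no obstacle, since you are tracking gold.

This does put a small particle in a very thin film, where molecules can line up, probably by sticking to the air–water interface. For CDK–cyclin reconstructions, the missing views smear the map, which is why a lysine-rich peptide can be worth adding.

Your complex may well line up too. But that damages an answer only when protein views must be combined, and bead displacement uses none. Ordinary freezing will do.

1. Freeze in plain buffer, adjusting blotting for thin ice.
2. Choose holes of similar thickness on one grid.
3. Alternate exposure rates between fresh holes.
4. Compare bead displacement at equal accumulated dose.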